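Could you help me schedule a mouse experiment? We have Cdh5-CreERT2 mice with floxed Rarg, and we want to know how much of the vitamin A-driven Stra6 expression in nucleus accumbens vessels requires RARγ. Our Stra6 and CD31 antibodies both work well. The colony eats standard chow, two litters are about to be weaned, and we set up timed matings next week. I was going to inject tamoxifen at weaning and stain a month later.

The most important change is to delete Rarg before the diet induces Stra6. Chow supplies around 15,000 IU/kg vitamin A, so your weanlings already express it. That expression can outlast the receptor by weeks and look like RARγ independence, and a longer wait may not clear it.

Use the new matings as follows.

1. Put dams on vitamin A-free food from embryonic day 14 through nursing.
2. Wean onto the same food at three weeks, watching weight and health.
3. At four weeks, inject knockouts and Cre-negative littermates with 2 mg tamoxifen intraperitoneally on three consecutive days.
4. At five weeks, move six or seven per genotype to a matched diet with 14,000 IU/kg vitamin A. This brings back the control signal. Ideally, leave additional mice of each genotype depleted.
5. At six weeks, perfuse and collect brains, keeping the brainstem.
6. In the rostral medial accumbens shell and posterior ventral cochlear nucleus, measure the percentage of CD31-positive vessel length positive for Stra6. Score strong and weak staining separately, expecting the difference mainly in strong staining. Meninges and choroid plexus should stain on either diet.
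7. Check that depleted signal is low and that refed controls match continuously supplemented mice. If not, adjust the feeding periods.
8. Subtract depleted from refed signal to get each genotype's induction. Dependence is 1 − (knockout induction / control induction). Verify deletion before crediting other receptors with any remainder.

Your current litters can provide a maintenance comparison, with tamoxifen at weaning and collection at ten weeks. Depleting them now is untested and may fail because of liver stores, while simply lowering vitamin A is unlikely to help.

The new schedule tests induction, which may differ from maintenance. Its support is limited to immunostaining, and lingering protein is a plausible but unmeasured explanation, so keep the checks in step 7.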